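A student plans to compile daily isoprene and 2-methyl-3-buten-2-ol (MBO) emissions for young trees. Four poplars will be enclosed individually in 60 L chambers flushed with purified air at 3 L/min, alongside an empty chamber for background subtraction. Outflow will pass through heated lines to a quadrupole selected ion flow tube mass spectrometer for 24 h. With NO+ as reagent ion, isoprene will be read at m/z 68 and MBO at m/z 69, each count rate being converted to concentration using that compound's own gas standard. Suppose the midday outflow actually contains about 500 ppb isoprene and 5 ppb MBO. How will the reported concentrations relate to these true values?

NO+ ionises isoprene by charge transfer to give C5H8+ at m/z 68, and removes hydroxide from MBO to give C5H9+ at m/z 69. However, about 1.1% of natural carbon is carbon-13. With five carbons, isoprene therefore also gives a signal at m/z 69 that is about 5.5% of its signal at m/z 68, and a quadrupole cannot distinguish this from the MBO ion.

That would hardly matter if the two gases were similarly abundant, but here isoprene is in hundredfold excess. Assuming similar sensitivities, 500 ppb of isoprene contributes the equivalent of roughly 27 ppb of MBO, over five times the real amount. The empty chamber cannot correct this because it contains no tree-derived isoprene, and calibrating each compound against its own standard does not remove the overlap. The false signal will also follow isoprene's response to light and temperature, producing a convincing daily MBO curve.

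The student should measure the 69/68 ratio with isoprene alone at chamber humidity, then subtract that fraction of the m/z 68 counts from m/z 69. Since the remainder is a small difference between larger numbers, confirmation by gas chromatography is advisable.

As planned, isoprene will be reported correctly at about 500 ppb, but MBO will read roughly 30–35 ppb, around six to seven times its true value.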